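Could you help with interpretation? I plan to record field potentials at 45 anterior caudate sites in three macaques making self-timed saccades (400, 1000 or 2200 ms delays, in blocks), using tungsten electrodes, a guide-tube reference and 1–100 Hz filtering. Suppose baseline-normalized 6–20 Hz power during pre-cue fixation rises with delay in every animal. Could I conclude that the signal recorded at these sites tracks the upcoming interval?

The first thing I'd consider is where the signal comes from. A guide-tube reference leaves room for activity conducted from cortex or thalamus, or picked up by the reference itself, and that share could be substantial because striatal cells are not aligned to generate large fields. But your claim concerns the signal recorded at these sites. Even an entirely remote source would leave that statement true. You would need local bipolar recordings or spike-field coupling to argue that the caudate generates it.

I'd also consider whether the different trial timing could create the effect through the analysis. Pre-cue fixation precedes both the cue response and the saccade, so it is a good window, provided it has the same length in all conditions and your spectral estimate doesn't extend past cue onset. Normalization would mislead only if the baseline itself fell with delay enough to produce the whole trend. A baseline pooled across conditions removes that possibility, and a look at raw power will check it if you normalize each block separately.

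Finally, blocks are what let the monkey know the interval before the cue, but they also tie it to the preceding interval and possibly to reward rate and arousal. Slow electrode drift is unlikely to produce the same ordering in three animals unless block order is fixed. Differences in preparatory state are plausible, but they would help explain why power varies with the interval, and the relationship would still hold.

So yes, you could conclude that pre-cue 6–20 Hz power recorded at these anterior caudate sites tracks the upcoming interval in this blocked task, increasing for longer delays. I'd describe it as a correlate of the preparatory state for that interval, leaving local generation and a causal role in timing as separate questions.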